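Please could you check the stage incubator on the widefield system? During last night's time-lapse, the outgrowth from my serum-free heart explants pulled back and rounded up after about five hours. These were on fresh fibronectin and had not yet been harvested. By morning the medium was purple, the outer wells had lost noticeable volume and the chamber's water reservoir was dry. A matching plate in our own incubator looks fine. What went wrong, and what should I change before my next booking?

The likeliest explanation is that the chamber lost both CO2 control and humidity. Purple medium means it became alkaline, and the dry reservoir and low outer wells point to evaporation raising the osmolality. Either can make outgrowth retract, especially without serum. Your healthy matching plate argues against the medium or fibronectin.

The unit needs testing before your next run, and I would go through it with facility staff in this order:

1. Check the CO2 supply. Look for an empty cylinder, closed valve, loose tubing or poorly seated lid, and review last night's log. The display can read 5% even when gas isn't reaching the plate. Cell-free medium that recovers its colour after an hour or two in your own incubator confirms CO2 loss.

2. Restore humidity. Fill the reservoir with sterile distilled water and check that the gas passes through the humidifier. Confirm the recommended flow rate, since excessive flow empties it early. Fill the outer wells with sterile water or PBS and use only the inner wells for explants.

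3. Measure the temperature in a dummy well. Overheating would speed up drying, so confirm that the liquid stays at 37°C.

4. Run a cell-free plate overnight with your usual medium. It should keep its colour and lose no more than a few percent of its liquid, which you can check by weighing.

On the day, equilibrate the chamber for an hour and inspect it again two hours into imaging. If CO2 remains unreliable, use a low-bicarbonate medium made for use in air, testing it on a spare explant first. Adding 10 to 20 mM HEPES helps, but won't hold ordinary medium overnight. If conditions are stable and only imaged fields retract, reduce the light exposure.

For now, give the affected explants fresh, equilibrated medium and return them to your incubator. They may spread again within a day or two, but use the matching plate for the repeat.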